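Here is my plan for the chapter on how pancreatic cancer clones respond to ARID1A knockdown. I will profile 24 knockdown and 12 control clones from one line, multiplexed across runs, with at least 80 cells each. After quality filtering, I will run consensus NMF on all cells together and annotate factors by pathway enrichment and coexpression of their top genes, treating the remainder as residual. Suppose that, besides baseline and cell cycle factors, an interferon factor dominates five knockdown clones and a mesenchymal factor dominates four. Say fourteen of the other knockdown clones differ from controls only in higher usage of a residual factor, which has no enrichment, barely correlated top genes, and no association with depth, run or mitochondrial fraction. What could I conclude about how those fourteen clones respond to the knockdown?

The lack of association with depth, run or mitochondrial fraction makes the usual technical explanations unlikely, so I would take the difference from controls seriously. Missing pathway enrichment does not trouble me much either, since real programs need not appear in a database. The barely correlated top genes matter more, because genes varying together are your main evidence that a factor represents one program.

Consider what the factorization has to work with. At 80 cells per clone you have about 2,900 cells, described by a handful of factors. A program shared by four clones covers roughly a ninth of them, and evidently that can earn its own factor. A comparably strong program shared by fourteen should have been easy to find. What you have instead is a factor whose genes seldom rise in the same cells. How could cells all score highly on it without expressing the same things? If each switched on a different few genes, NMF could gather those scattered departures into one component. Even sister cells could then have equal usage and little resemblance. That is plausible after weakening a chromatin regulator, although a faint shared shift buried in counting noise remains possible.

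To separate these readings, keep the cells individual. Measure how similar the high-usage cells are across the factor's top genes, with interferon as a coherent benchmark, and ask whether clones with higher usage have cells more widely scattered around their own centroid. Compare both results with factors fitted after shuffling each gene independently across cells. Check too that the association holds among knockdown clones alone at matched depth.

For now, conclude that the fourteen show a knockdown-associated change that may be increased cell-to-cell variability. If similarity is unusually low and dispersion rises with usage, describe them as more heterogeneous, without a shared state. Otherwise, leave the factor unresolved.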